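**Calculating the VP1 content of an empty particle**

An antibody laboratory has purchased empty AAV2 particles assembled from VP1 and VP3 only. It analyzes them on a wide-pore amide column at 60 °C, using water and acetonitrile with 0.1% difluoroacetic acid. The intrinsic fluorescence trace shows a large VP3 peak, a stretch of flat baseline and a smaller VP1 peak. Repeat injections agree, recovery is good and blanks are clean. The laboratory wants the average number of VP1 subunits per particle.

Intrinsic protein fluorescence comes mainly from tryptophan. A protein present at nᵢ copies per particle, with Wᵢ tryptophans per copy, therefore gives an area of approximately

Aᵢ = k × nᵢ × Wᵢ,

where k combines the amount injected and the detector response.

This requires each area to belong to one protein. In ordinary AAV2, that condition can fail on a hot amide-HILIC column, because VP1 overlaps VP2 and loses signal to it. Cooling to about 25 °C is then the remedy. These particles contain no VP2, however, and VP1 is clear of VP3. The existing 60 °C areas can be used as they stand.

Rearranging gives nᵢ = Aᵢ/(kWᵢ). Each particle has 60 subunits, so n₁ + n₃ = 60, and

k = (A₁/W₁ + A₃/W₃)/60.

Substitution yields

n₁ = 60 × (A₁/W₁) / (A₁/W₁ + A₃/W₃).

Insert the two areas and tryptophan counts for each injection, then average the results. VP3 accounts for the remaining 60 − n₁ copies. Report both as estimates, since the derivation assumes that every tryptophan fluoresces equally.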